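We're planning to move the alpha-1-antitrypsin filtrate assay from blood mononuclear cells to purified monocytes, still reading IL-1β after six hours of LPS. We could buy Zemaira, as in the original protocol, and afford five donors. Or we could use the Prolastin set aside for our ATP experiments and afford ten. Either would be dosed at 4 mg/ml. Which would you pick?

The extra donors come at the price of changing manufacturer with no overlap. That can remove an effect outright, because some activities depend on how a material was made. In glycan analysis, for example, kidney-derived fucosidase can help digest chains lacking its target sugar, probably through a contaminating enzyme that another preparation needn't contain.

If your effect is similarly particular to one product, ten donors would give you a precise zero, and you might wrongly decide that monocytes need other cells to respond.

I'd buy Zemaira. In mixed mononuclear cells, the likely difference is in the protein itself: suppression tracks the free Cys232 thiol left by Zemaira's reducing step, and thiol-poor Prolastin does next to nothing. Your ATP assays favour the opposite form. I can only suspect that purified monocytes behave alike, so measure thiols in both lots after buffer exchange, run both on your first few donors, and let that pilot set the final number.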